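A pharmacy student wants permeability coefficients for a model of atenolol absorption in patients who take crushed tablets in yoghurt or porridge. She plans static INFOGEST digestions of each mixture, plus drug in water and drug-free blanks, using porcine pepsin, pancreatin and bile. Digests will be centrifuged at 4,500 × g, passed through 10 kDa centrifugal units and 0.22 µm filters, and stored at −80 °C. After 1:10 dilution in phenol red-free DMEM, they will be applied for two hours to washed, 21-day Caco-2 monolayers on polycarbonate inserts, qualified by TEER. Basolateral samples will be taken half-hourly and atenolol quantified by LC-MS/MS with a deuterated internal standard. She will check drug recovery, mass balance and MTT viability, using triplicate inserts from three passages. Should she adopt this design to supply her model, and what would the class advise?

Atenolol crosses Caco-2 monolayers slowly and largely between the cells, so its apparent permeability is very sensitive to the state of the tight junctions. The class should therefore ask what else each digest delivers to those junctions.

Residual proteases are a small concern, since the 10 kDa filter should retain them. Drug lost to food solids or filters should appear in her recovery checks, and will not distort the coefficient if she uses the measured donor concentration. The deuterated standard should correct differences in ion suppression, while tenfold dilution into DMEM largely evens out pH and osmolality.

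Bile salts and small lipid digestion products, however, can pass through the filters. Standard INFOGEST bile could leave up to roughly 1 mM after dilution, which may loosen junctions without killing cells. Digested water will not necessarily cancel this effect, because food binds bile and changes how much reaches the filtrate, while yoghurt can contribute fatty acids that increase permeability. Acceptable starting TEER, MTT and mass balance could all coexist with a leak during exposure, which she might then model as a food effect.

There is also a mismatch with patients. Caco-2 junctions are tighter than those of the human small intestine, so even sound coefficients are likely to underestimate atenolol absorption if entered directly. The same small leak can also look disproportionately large against that low baseline.

I would advise adopting the design with two additions, and I am fairly confident both risks matter, although their size is uncertain. First, measure barrier function during exposure by including Lucifer yellow in every insert, with atenolol in plain DMEM as the baseline. If a digest increases marker flux, she should dilute all digests further rather than assume patients would experience that enhancement. Second, calibrate the coefficients against reference drugs with known human permeability, including poorly permeable ones, before modelling. The resulting values would describe dissolved atenolol, with release from food handled separately.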